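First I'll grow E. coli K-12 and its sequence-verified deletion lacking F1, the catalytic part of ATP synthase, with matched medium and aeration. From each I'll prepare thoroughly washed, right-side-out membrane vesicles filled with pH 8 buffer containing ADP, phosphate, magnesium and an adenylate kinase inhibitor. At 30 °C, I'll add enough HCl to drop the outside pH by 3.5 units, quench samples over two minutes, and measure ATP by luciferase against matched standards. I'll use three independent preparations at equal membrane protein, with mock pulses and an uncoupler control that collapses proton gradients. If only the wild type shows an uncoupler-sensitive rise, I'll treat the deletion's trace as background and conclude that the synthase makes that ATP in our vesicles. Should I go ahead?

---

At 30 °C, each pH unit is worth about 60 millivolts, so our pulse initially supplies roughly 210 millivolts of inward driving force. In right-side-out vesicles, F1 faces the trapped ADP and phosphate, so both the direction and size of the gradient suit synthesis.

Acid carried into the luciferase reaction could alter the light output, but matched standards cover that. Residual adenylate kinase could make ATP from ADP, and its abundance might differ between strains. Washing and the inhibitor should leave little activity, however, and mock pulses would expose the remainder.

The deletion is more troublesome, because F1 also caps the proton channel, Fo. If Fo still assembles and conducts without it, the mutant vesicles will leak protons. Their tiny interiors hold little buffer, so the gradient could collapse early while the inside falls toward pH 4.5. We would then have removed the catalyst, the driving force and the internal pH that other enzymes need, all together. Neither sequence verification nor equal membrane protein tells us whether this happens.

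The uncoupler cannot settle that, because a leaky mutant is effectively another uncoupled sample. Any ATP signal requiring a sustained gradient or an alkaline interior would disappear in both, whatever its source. But what other source could there be in these vesicles? Thorough washing removes the cytoplasm, and we supply only ADP, phosphate and magnesium, so there is no fuel for glycolysis or other substrate-level phosphorylation. A leak cannot conceal a pathway that is already missing from both preparations.

Anything that merely needs an alkaline interior, such as a trace of uninhibited adenylate kinase, would run in the wild-type mock sample, which stays at pH 8. We would therefore see it without any pulse. A rival would have to make extra ATP specifically because a proton gradient was imposed, and the synthase is the only enzyme in E. coli membranes that can do so from these ingredients. Whether or not the deletion holds its gradient, it still reports contaminating ATP and the effects of adding acid.

We should go ahead as planned. If only the wild type shows an uncoupler-sensitive rise above its mock across the three preparations, we can treat the deletion's trace as background and confidently attribute that ATP to the synthase in our vesicles.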